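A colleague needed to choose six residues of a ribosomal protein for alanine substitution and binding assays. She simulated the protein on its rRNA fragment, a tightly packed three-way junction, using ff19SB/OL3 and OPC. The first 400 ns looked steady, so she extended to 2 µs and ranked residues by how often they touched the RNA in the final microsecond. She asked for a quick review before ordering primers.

The ranking comes from an intricate RNA fold late in an OPC run, whereas stability was checked only early. OPC can disrupt such folds and protein-RNA interfaces after 500 ns. An important residue could therefore rank low because the model dismantled its binding site.

Hold the order and plot each starting interface contact and RNA tertiary contact over the full trajectory, especially those involving 2′-OH groups. Calculate protein and RNA RMSD separately.

Then repeat with ff14SB/OL3 in SPC/E and matching ions. Start about four 500 ns replicas per setup, and extend both to 2 µs. Count hydrogen bonds under strict (below 3.0 Å, above 135°) and loose (below 3.5 Å, above 120°) definitions, comparing like with like.

Prioritize residues that rank highly in both setups, and treat contacts lost only in OPC as unresolved. Evidence for that interface loss is narrow, and the tighter SPC/E interface is not necessarily correct, so a disputed residue is worth assaying. Polarizable O3P is no remedy, since with ff19SB/OL3 it can disorganize the protein itself.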